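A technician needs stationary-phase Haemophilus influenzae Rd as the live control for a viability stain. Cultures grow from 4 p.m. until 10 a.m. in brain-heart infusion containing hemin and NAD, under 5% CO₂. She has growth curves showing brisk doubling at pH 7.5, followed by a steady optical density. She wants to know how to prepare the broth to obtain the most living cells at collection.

Suppose a culture peaks at N cells per ml at time t, then dies at an average rate k. At harvest time T, the live count is

V = N × exp[−k(T − t)].

Optical density roughly tracks N but reveals little about k, because dead cells still scatter light. Choosing the pH for fastest growth mainly shortens t, which does not increase V once t is below T.

Growth also releases acid, so k depends on the pH of the spent broth. Extra base at the outset leaves that broth less acidic and probably lowers k. Raising the starting pH therefore pays until poorer growth outweighs better survival. This organism still grows well from pH 9.0, where V at 18 hours can be about fourfold that from 7.5.

The model cannot locate the optimum, and 9.0 is not a proven one, so measure V directly. Adjust sterile broth to 7.5, 8.5 and 9.0 with NaOH, filter, supplement freshly and inoculate equally. Plate at T and calculate

V = colonies × dilution factor ÷ ml plated.

Choose the start with the largest mean V over three days. The argument fails with added ornithine, which lets some strains make the broth alkaline themselves.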